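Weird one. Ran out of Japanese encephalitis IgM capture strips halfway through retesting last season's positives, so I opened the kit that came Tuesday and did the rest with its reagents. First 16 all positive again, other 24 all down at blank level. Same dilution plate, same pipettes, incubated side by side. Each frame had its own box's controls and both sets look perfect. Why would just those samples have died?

Your samples are probably fine. I suspect the new kit's antigen or detection antibody. Some kits use biotinylated IgM controls, which bind the plate and streptavidin directly and pass even when those reagents fail. Check yours by omitting both reagents: persisting signal means the controls bypass them.

1. Compare inserts for changed serum dilution, diluent or antigen preparation. Ready-to-use controls bypass your dilution step, so they would hide an incompatible old diluent.
2. Consider a missed transfer into the second frame. Leftover volumes in the dilution plate may tell you.
3. Run four of the 16 and four of the 24 on the new kit, freshly diluted in its own diluent, beside the old dilutions.

If only fresh dilutions work, blame the diluent. If everything works, it was loading. If even the proven positives fail, swap in leftover old reagents one at a time to locate the fault, tell the manufacturer and request another lot. Don't record the 24 as negative meanwhile, and require a known weak positive serum to pass in every run.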